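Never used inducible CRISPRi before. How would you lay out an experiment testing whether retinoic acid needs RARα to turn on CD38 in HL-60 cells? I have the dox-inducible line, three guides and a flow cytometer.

I'd run each guide and a non-targeting control with and without dox, each with all-trans retinoic acid (ATRA) or DMSO, giving 16 conditions.

1. Pretreat with 1 µg/mL dox for five days, refreshing every two days. Use tetracycline-free serum to limit leakiness.
2. Confirm RARα knockdown by qPCR or western, aiming for 80%. Do this before adding ATRA, since CD38 induced before knockdown could linger and look like RARα independence.
3. Seed at 200,000 cells/mL and add 100 nM ATRA for 24 hours, maintaining dox and protecting from light.
4. Fc-block, stain for CD38 and viability, and compare median fluorescence across three independent runs. Check that CD38 is low in the DMSO wells.

Dependence shows as weaker induction with dox for at least two guides, but not the control. If induction persists, try 1 to 10 nM ATRA, since residual receptor may suffice, and cross-check with the RARα antagonist Ro 41-5253.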